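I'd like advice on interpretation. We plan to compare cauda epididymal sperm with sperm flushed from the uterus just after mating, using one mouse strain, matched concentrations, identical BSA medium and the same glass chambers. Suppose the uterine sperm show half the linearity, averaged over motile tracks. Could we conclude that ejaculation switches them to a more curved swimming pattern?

Identical handling is only fair if both samples respond to the apparatus alike. When one is more easily caught by a wall, its restraint gets recorded as its behaviour.

Here, sperm pinned by the head would keep beating and count as motile while making little headway. That could produce your entire difference with no change in free swimming, so the conclusion wouldn't follow.

Even in BSA, glass holds roughly three quarters of fresh ejaculated mouse sperm but under a tenth of epididymal sperm, probably owing to accessory gland secretions. Make the comparison on a nonadhesive surface instead. Try coating both glass faces with 0.5–1% agarose, dried and then rehydrated. Check it against bare glass with a split fresh ejaculate, aiming for about 10% attachment or less with beating preserved. Then film both sources on it, and compare linearity among unattached tracks.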